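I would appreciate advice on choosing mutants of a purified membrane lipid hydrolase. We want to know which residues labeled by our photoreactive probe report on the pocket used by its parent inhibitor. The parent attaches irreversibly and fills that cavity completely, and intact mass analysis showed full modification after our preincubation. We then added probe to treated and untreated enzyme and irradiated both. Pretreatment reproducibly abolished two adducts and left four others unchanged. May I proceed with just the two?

Photoadducts accumulate wherever probe sits during irradiation, whether in a pocket or against a greasy surface. A competitor removes only those that depend on space it occupies or alters. When that competitor is small, weak and reversible, a tighter probe can displace it or settle next to it, so a real site may keep its label.

Your parent permanently fills the cavity in essentially every enzyme molecule before the probe arrives. The probe can neither replace it nor squeeze in beside it. You can therefore use the standard protection criterion, and conclude that the four unchanged adducts arise outside that pocket.

Proceed with the two. Place them on your structural model and dock the probe to confirm that it can reach them from the cavity. Select the lining residues nearby, sparing those required for catalysis. For each substitution, measure uninhibited enzyme activity first and then the rate of inactivation by the parent. The other four adducts need no further work for this question.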